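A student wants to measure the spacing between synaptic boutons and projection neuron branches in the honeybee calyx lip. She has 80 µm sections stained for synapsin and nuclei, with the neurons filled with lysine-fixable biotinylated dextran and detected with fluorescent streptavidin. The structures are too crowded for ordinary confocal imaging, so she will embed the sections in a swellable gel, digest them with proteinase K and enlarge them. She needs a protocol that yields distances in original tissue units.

The protocol follows from tracking the dye. Suppose a bouton of volume V carries N fluorophores. Gelation and digestion leave a fraction f, and linear expansion by E increases the volume to VE³. The dye concentration becomes fN/(VE³). At E = 3.3, even perfect retention means a roughly 36-fold fall, which explains why staining once can give dim images.

Reducing E sacrifices resolution, so the useful change is to the numerator. Binding M new fluorophores after digestion gives (fN + M)/(VE³), a gain of 1 + M/(fN). It is tempting to assume that the protease makes M zero. However, surviving epitopes may become more accessible, and retained primary fragments may bind fresh secondary. Repeating both antibodies covers both routes and takes at least four more days.

1. Reserve an unexpanded section from each brain.
2. Anchor the others overnight in 0.1 mg/ml Acryloyl-X, and polymerize for 2–2.5 hours at 37 °C.
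3. Digest overnight at room temperature in 8 U/ml proteinase K, then wash with PBS so that the enzyme does not attack the new antibodies.
4. Reapply anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
5. Wash, and reapply secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
6. Wash, then expand with six 15-minute water changes.
7. Measure ten nuclei of one cell type per section. E is the expanded mean diameter divided by the unexpanded mean. Divide all distances by E.
8. Check staining across depth. Assess distortion by aligning before-and-after images of one nucleus with a similarity transform, followed by a B-spline transform.

The derivation does not predict M, and the evidence for a substantial gain is qualitative. Verify it against once-stained and no-primary gels, comparing background-subtracted mean intensities multiplied by E³ at matched settings and depths.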